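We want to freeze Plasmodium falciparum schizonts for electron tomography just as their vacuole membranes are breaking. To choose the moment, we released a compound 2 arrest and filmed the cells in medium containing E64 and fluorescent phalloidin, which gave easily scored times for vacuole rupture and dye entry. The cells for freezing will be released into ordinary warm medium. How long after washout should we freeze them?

The filmed cells had E64, and the frozen cells will not.

Let T be a cell's natural time from washout to vacuole rupture. E64 permits this step but delays it, so the films record T + D, where D is the added delay. Freezing at time t catches cells whose T lies near t. The best t is therefore the peak of the distribution of T, whereas the films locate the peak of T + D. Because D can be about as large as T, freezing then could yield mostly free merozoites and debris.

D is unknown and variable, so halving the times cannot reliably recover T. Measure it directly. Hold schizonts in 1 µM compound 2 for 4–6 hours, wash into 37°C medium without E64, and film from within 4.5 minutes until about 30 minutes. Score the sudden loss of contrast as merozoites become distinct and mobile, counting already ruptured cells as early events. Freeze at times bracketing that peak, using the same arrest duration.

Reports of the delay are mixed between laboratories, so check yours with a separate E64 dish.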